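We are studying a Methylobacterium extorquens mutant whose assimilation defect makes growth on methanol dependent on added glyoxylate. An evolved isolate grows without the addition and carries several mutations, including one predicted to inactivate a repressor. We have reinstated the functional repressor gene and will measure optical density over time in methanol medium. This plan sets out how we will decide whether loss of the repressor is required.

The primary analysis will include only cultures prepared without methanol. Methanol plus glyoxylate would permit growth but could enrich fresh repressor knockouts, falsely suggesting that the original mutation is dispensable.

We will preculture on glyoxylate plus another substrate feeding the same side of the defect, with methylamine as one candidate. This strategy has support from only one E. coli background, and methylamine might favor the same bypass. We will therefore compare candidates, selecting for growth of both strains, preserved parental phenotype, and lowest escape.

Eight verified colonies per strain, minimally passaged on methanol-free media, will found separate precultures, each counting as one replicate. After three carbon-free washes, cells will enter methanol medium at OD600 0.01, with glyoxylate controls for viability. Curves will run for at least five days and remain unaveraged.

Consistent parental growth with viable, nongrowing revertants will support necessity. Growing revertants will undergo whole-gene sequencing, followed by retesting and genome sequencing if the gene is unchanged. Erratic growth will suggest suppressors, and uniform growth without new mutations will suggest dispensability.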